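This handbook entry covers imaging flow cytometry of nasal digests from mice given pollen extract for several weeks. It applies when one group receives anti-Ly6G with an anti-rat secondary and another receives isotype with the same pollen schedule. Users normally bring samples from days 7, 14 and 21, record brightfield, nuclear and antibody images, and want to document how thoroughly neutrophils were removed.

Score depletion separately for Siglec-F+ and Siglec-F− neutrophils on each collection day. Extended dosing can clear the positive subset more dependably, which an overall figure would obscure.

1. Give intravenous fluorescent anti-CD45 just before culling, so that cells inside vessels can be excluded.
2. Stain surface Siglec-F and CD11b, then permeabilise fixed cells for Ly6G, because dosing hides its surface epitope.
3. Select focused, viable, single, extravascular CD11b+ Ly6G+ cells. Nuclear shape alone is insufficient, since mouse eosinophils can look similar.
4. Divide this gate using a Siglec-F fluorescence-minus-one control, so that background is not scored as signal.
5. Scale counts to the whole digest, because percentages shift when either subset disappears.
6. Compute 100 × (1 − mean dosed count / mean same-day control count) per subset, with confidence intervals. List these beside frequencies and totals, and apply acceptance limits to each subset, since a surviving population remains untested.
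7. Compare the two estimates in every new model, because the evidence is sparse and varies between labs. Splitting adds little if controls have few Siglec-F+ neutrophils.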